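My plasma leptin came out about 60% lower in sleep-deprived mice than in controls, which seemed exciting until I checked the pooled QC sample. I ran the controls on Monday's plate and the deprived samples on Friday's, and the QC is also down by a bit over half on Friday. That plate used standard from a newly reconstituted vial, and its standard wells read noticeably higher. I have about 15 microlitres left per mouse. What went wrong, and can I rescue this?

Most likely Friday's standard was more concentrated than its assigned value, through too little reconstitution volume, a dilution slip or a different vial content. That makes every sample read low, and since your QC fell almost as much as the deprived samples, it could explain the whole effect.

Compare the raw QC absorbances. If they are similar on both days while the standards rose, the standard is responsible, although Monday's could be the wrong one if it was degraded or incompletely dissolved. Check the vial labels, lots and volumes added. If the QC absorbance also fell, consider freeze-thaw damage or a sample dilution error.

You can rescue this by rerunning both groups, interleaved, on one plate. First test a fresh, fully dissolved standard with the QC and kit control on spare strips, using diluted QC to confirm your planned dilution reads within range. If your kit allows 1:20, 6 microlitres makes 120, enough for duplicate 50 microlitre wells with plasma left for another try. If it needs more, use a 5 microlitre mouse leptin kit. Thaw everything once, on ice.

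If a rerun is impossible, scale each plate to its QC, but treat that as exploratory because group and plate are completely confounded. For now it suggests little or no difference.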